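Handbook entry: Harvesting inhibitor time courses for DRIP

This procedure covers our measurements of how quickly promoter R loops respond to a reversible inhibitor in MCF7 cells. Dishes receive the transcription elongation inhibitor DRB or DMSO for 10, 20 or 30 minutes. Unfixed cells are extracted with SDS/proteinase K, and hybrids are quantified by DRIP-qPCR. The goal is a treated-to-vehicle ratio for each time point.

DRIP counts only the hybrids that survive extraction. With topoisomerase I poisons such as camptothecin, SDS leaves nicks at trapped complexes, and these seem to destabilize neighboring hybrids. Those experiments need roughly 15 drug-free minutes for resealing. DRB inhibits transcriptional kinases and does not trap topoisomerase I, so use the standard immediate harvest.

1. Stagger the dosing so that each dish can be collected on time, with its own vehicle partner.
2. Aspirate and add lysis buffer at once, then scrape. A recovery period would restart transcription and let R loops form again, obscuring the effect of DRB.
3. Extract and fragment the DNA gently, because rough handling can cost hybrids in any sample.
4. Treat an aliquot with RNase H to establish that the signal comes from hybrids.
5. Add equal amounts of hybrid spike-in before immunoprecipitation to track differences in capture.
6. Normalize each promoter's percent input to that of the spike-in, divide by the matching vehicle value, and plot the ratio against exposure time.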